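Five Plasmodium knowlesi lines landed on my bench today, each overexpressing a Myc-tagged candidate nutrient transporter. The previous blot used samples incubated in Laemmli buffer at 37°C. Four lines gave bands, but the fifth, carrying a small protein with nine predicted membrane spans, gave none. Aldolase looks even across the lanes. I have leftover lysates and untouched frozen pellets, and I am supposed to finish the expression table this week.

My entry for line five has to be "unconfirmed" until I have tried it unwarmed. A protein this hydrophobic may aggregate even at 37°C. Aldolase only tells me that material was loaded, and the other four transporters only tell me what they themselves tolerate.

The leftover lysate is a poor test, since any aggregation may be permanent. I'll take a fresh washed pellet, cut its viscosity with DNase I, and then mix it 1:1 with room-temperature 2× Laemmli (final 2% SDS, 5% β-mercaptoethanol). I'll split it immediately and give the portions about 45 minutes, one at room temperature and one at 37°C. Equal loads go side by side, along with untagged parasites handled identically. I want a long exposure, and I'll look as far as about a quarter below the predicted mass.

There is little evidence on how often this helps, but it costs one gel. Whichever treatment gives the clearer specific band becomes this protein's protocol. Only if both are blank will I start on immunofluorescence, extraction, transfer, the construct and its transcript.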